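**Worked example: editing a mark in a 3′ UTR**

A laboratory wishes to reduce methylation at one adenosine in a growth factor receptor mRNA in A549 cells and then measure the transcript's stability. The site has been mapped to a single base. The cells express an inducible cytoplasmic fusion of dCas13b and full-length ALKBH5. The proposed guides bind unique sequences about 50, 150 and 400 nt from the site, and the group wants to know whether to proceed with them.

The editor here is full-length ALKBH5 on dCas13b, a combination reported to demethylate at distances up to about 3 kb. The proposed guides fall well inside that range, and the laboratory can proceed with them.

Placement beside a site becomes a problem when dLwaCas13a is joined by a short linker to the isolated ALKBH5 catalytic domain. That editor appears to require a spacer covering the adenosine, possibly because the trimmed enzyme holds RNA less well. Reach belongs to the particular construct, so the restriction gives no reason to reject these guides. Leaving the base unpaired also suits ALKBH5's ordinary substrate preference.

1. Make each spacer the reverse complement of its target, using the length and scaffold appropriate to the Cas13b protein.

2. Introduce the guides separately, and include a non-targeting guide. The reported range does not guarantee activity at every site, so compare all three. If the reach of this exact construct has not been mapped, an overlapping guide completes the tiling.

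3. Allow about 24 hours for expression after induction, maintaining uninduced cultures in parallel.

4. Quantify the site with SELECT, in which m6A hinders probe elongation and ligation ahead of qPCR. Define ΔCt as the target Ct minus that of an unmethylated position on the receptor mRNA, and ΔΔCt as the induced value minus the uninduced value. Demethylation gives a relative product, 2^(−ΔΔCt), greater than 1. Retain the most effective guide, bearing in mind that erasure is usually incomplete.

5. Examine other mapped marks on the transcript one at a time. An editor with long reach may alter them as well, and a pooled MeRIP peak cannot show which one changed.

6. Measure stability with the chosen guide, using both the active enzyme and its inactive H204A counterpart. A difference between them supports an effect of demethylation. Assign it to the intended adenosine only if the other marks are unchanged.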